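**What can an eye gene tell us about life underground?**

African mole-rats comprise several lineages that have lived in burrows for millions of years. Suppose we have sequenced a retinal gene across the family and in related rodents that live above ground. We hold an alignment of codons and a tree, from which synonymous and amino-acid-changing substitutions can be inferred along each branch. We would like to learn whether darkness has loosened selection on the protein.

Substitutions accumulate in each lineage under that lineage's own selection. Writing ω for dN/dS, lineage i therefore has its own exponent:

ωᵢ = ω(reference)^Kᵢ.

An exponent below 1 draws ω towards neutrality, and one above 1 pushes it away.

Now hold the other parameters fixed and treat lineages as roughly independent. Near its best estimate Kᵢ, each contributes a log-likelihood of approximately

constant − wᵢ(K − Kᵢ)²/2,

where wᵢ measures how informative its branches are. Labelling all mole-rats as test in RELAX maximises the sum using one K. Setting the derivative to zero gives

K ≈ ΣwᵢKᵢ / Σwᵢ.

This weighted mean can significantly exceed 1 even when one burrowing lineage lies well below 1. Its p-value addresses whether the shared K equals 1, and never whether the lineages agree.

To recover the separate exponents, choose major subclades in advance and test each against the same surface rodents, leaving other mole-rats unlabelled and correcting for multiple tests. Report the shared K as a summary only when directions agree. Since information shrinks with each split, avoid groups of just a few short branches.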